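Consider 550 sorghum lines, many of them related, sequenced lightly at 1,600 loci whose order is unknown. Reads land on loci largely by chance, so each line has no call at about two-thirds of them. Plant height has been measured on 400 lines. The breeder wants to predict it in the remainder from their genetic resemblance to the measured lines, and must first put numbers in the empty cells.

With centered genotypes z, resemblance between lines i and j is proportional to Σₖ zᵢₖzⱼₖ. Mean filling zeroes each term unless both calls exist, leaving about (1/3)² = 1/9 of them.

Predicting gaps from other markers by random forest lets the remaining terms contribute. Sparser data worsen each guess but leave more terms to restore. Per-marker R² scores loci singly and can approach zero while the sum plausibly gains information.

This argument guarantees nothing. Therefore, build both matrices without phenotypes, cross-validate height on identical, repeated folds, and keep whichever predicts height better.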